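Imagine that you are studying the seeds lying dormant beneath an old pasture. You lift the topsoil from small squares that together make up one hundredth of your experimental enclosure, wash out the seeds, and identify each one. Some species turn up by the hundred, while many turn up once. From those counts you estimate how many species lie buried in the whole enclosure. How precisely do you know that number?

You know it three to five times less precisely than Fisher's standard error suggests. His variance plateaus at α ln 2, however little you dug.

Instead, fit the logseries, s = α ln(1 + n/α), to your s species and n seeds. Scale by area to N = 100n, and project S = α ln(1 + N/α). Let U = S − s, x = n/(n + α) and X = N/(N + α). Your variance is approximately U + (U/α − X + x)² × α/(s/α − x).

Take 1.96 times its square root as your margin, remembering that it assumes unclumped, logseries abundances throughout.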